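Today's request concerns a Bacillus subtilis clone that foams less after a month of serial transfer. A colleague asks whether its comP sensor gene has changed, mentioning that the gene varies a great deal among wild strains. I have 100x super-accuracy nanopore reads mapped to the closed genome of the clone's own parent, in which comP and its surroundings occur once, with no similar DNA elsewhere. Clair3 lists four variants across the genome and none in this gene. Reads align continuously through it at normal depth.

Can I trust the lack of calls? I would hesitate inside a long repeat packed with variants, where copies can swap reads and hide SNPs without disturbing depth. But this locus occurs once, so there is no partner to swap with. Its variability among wild strains doesn't change that, and I'm comparing the clone with its own parent anyway. The ordinary reading holds, and no further analysis is needed. I'll reply that comP matches the parent, then annotate the four variants as possible explanations for the reduced foaming.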